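Each molecule of the signalling protein Hedgehog uses up a molecule of cholesterol as it matures. Fly cells cannot make cholesterol, so when they overproduce Hedgehog, even medium sold as complete can fall short. The cells accumulate precursor, and the harvest of secreted protein is low. A supply that suffices in routine use need not suffice once the balance of supply and demand shifts.

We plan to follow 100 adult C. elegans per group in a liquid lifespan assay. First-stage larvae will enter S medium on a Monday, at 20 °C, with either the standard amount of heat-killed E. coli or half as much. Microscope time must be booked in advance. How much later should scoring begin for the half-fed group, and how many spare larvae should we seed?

Both questions presume that output will decline gently as provisions fall, but a process can stall when one essential input runs out. The fly cells reach that point through higher demand, and our worms may reach it through lower supply, probably of a heat-sensitive nutrient. Like the precursor, they would remain unfinished. A day's delay might produce no cohort, and seeding extra larvae to collect the rare adults would produce a biased one.

Halving heat-killed food can arrest larvae as dauers, even though live food permits about thirtyfold dilution. The threshold is only roughly known, so calibrate before booking. Test the actual batch at 200, 100, 75, 50 and 25 percent, beside live-food cultures, and record the adult fraction daily for a week. If nearly all mature at 50 percent, take the dates and numbers from that pilot. Otherwise, rear both groups on a proven ration, halve the food in young adulthood, and start scoring them together.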